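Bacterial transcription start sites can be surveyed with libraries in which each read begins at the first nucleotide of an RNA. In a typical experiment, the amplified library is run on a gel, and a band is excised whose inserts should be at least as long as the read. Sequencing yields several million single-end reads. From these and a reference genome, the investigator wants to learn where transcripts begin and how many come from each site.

Despite the gel, as many as about half the reads may run into the 3′ adapter. Direct end-to-end alignment rejects most of these, undercounting loci that yield short products. Measure the adapter-bearing fraction first. Trim the adapter without altering 5′ ends, then align all reads. Shorten any failures from the 3′ end, one base at a time, until they match exactly, stopping near 14–16 nt. Tally 5′ positions by strand and insert length, calling an insert short only when adapter follows it. Keep these tallies separate, because short and full-length inserts can come from different loci.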